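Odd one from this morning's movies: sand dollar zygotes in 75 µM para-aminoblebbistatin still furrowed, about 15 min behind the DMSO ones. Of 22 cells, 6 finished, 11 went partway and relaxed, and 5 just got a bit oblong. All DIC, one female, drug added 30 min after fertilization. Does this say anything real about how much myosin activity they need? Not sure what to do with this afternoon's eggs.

It suggests that furrows can start with less myosin activity than they need to finish, provided your DMSO controls completed normally. Of the 17 cells that furrowed, 11 relaxed, and that plus the delay is what I'd expect from partial inhibition. It can't tell you how much activity they need, because you don't know the intracellular drug concentration or its potency against sand dollar myosin. The drug could also still be accumulating during cleavage, which would hit late furrowing harder. Filming may have weakened the block, too: minutes of intense white light can release it in purple urchins, apparently by inactivating the drug, though a DIC lamp on sand dollars may not.

This afternoon, I'd run 0, 25, 50, 75, 100 and 150 µM, added at 30 minutes as before, with matched DMSO and temperature and the dishes under foil. Use a second female, plus this morning's if her eggs still fertilize well. Add two more 75 µM dishes, one dosed at 10 minutes after fertilization and one about 10 minutes before expected furrowing. If earlier addition blocks much better, uptake time matters. Premix the drug into seawater and check the top doses for crystals.

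Film the control and 75 µM with dim light shuttered between frames, using spacers because compression changes furrow mechanics. Time furrow onset from nuclear envelope breakdown, or anaphase if you can see it, and measure ingression speed. If mitosis is on schedule but furrows are late and slow, that supports weakened contraction. If mitosis itself is 15 minutes late, check for a temperature difference or toxicity. Score 50 to 100 cells withdrawn from each dish at first cleavage and again just before second, since apparently finished furrows can reopen. If filmed cells get further than their covered siblings, suspect the lamp or mount.

If higher doses shift cells from finishing to regressing to merely oblong while nuclei keep dividing, you have a graded requirement worth repeating across three females. If 150 µM looks like 75 µM, try longer preincubation before concluding that initiation needs little myosin. Short of time, just do 0, 75 and 150 µM.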